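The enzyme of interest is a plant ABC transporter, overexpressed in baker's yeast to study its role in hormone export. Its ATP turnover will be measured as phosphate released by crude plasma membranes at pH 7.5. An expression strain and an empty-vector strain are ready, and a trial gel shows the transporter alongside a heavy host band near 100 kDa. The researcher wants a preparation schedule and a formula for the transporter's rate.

Starve both cultures for an hour in ice-cold water, freeze and thaw their membranes once, and subtract the empty-vector rate from the expression strain's rate.

To see why, write the measured specific activities as

Expression strain = T + P₁ + B,

Empty vector = P₂ + B.

Here T is the transporter, B is shared background, and P is the proton pump Pma1, probably that heavy band. Subtraction gives T + (P₁ − P₂). In fresh, unstarved membranes, P is large enough that a modest mismatch can rival T. Vanadate cannot separate them because it inhibits both.

Glucose starvation lowers P by about four fifths, and frozen storage lowers it by about half, even in glycerol. Together they can push it below detection, so the difference approaches T. Subtraction remains necessary because B includes host ATPases sensitive to both vanadate and oligomycin.

Match storage times, since T may itself fall by as much as half. These estimates come from a narrow range of conditions, so compare fresh and thawed portions from both strains to confirm that your transporter tolerates the treatment.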